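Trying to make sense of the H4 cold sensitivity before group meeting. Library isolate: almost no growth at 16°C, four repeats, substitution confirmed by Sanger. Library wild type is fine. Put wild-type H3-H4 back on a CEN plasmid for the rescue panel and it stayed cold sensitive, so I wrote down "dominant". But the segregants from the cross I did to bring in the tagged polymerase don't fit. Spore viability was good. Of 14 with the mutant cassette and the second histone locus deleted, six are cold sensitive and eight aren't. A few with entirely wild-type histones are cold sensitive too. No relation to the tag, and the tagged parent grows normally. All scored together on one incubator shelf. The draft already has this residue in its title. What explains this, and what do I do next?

The cold sensitivity most likely comes from an unlinked mutation in the library isolate, which neither Sanger sequencing of H4 nor repeats of the same stock would catch. Six of 14 fits a single independently segregating locus, and the sensitive segregants with wild-type histones show that the substitution isn't required. That also explains the failed rescue, so strike "dominant" and take the residue out of the title for now. Library stocks can also become diploid, but your good spore viability argues against that.

Before group meeting, check your complete tetrads for 2:2 segregation and compare severity with and without the substitution, in case it modifies the phenotype. Also sequence H4 in a few sensitive and resistant segregants to confirm that the cassette tracks the allele.

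The deciding experiment is to integrate the substitution as the only H4 copy in a clean haploid and spot three independent isolates at 16°C and 30°C beside the original isolate and an identically built wild type. If they grow normally, the claim goes. Every other phenotype in the draft needs retesting in those strains, including the polymerase work.

Crossing a sensitive segregant with wild-type histones to a clean strain will test dominance properly. If the mutation is worth chasing, you can sequence sensitive and resistant pools, checking coverage for aneuploidy too. At the meeting, show the counts and say that the phenotype separates from the H4 allele.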